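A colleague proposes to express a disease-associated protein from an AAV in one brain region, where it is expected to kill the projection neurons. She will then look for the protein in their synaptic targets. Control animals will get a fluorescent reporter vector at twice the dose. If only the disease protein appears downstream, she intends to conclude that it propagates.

Doubling the reporter dose still tests only intact axons. With AAV-delivered P301L tau in the mouse lateral perforant pathway, degeneration lets a co-injected reporter appear in target neurons too, perhaps through vector escaping dying terminals. Her projection needs checking for the same behavior. She should inject reporter and disease vectors together, and compare this with reporter plus harmless vector at matched doses, capsid, promoter and timing. If the reporter turns up downstream, she should say that target neurons contain her protein and leave out the claim of specific propagation.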